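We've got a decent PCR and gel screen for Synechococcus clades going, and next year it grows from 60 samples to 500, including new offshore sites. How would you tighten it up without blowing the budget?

I'd keep the screen and spend the money checking that it works offshore, where your primers may miss clades or amplify Prochlorococcus.

1. Check primers against current reference sequences, then pilot a dozen offshore samples and Sanger sequence representative bands.
2. Filter more water offshore, typically 2 to 4 litres, and record volumes.
3. Move to 96-well plates, aliquoted master mix and multichannel-compatible gels, with blanks and clade positives on every plate.
4. Run a general Synechococcus PCR on everything, so failed extractions aren't scored as absences.
5. Establish each assay's detection limit, fix scoring rules and repeat 10% blind.

Get a quote for pooled petB amplicon sequencing too. With many clades per sample it may cost less, and it finds unexpected ones. Reserve qPCR for clades needing abundance estimates.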